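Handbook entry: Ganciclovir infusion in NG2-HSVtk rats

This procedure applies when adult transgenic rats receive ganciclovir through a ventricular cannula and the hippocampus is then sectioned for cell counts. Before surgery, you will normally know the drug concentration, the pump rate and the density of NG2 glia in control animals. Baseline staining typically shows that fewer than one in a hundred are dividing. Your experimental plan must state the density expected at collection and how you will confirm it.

The final count probably reflects successive waves of death and replacement. Ganciclovir first kills the few HSVtk-expressing cells that are dividing. Their neighbors divide to fill the gaps and are killed in turn. Recruitment appears quick enough to reach virtually the entire population in two days.

1. Calculate micrograms per day as concentration (mg/ml) × flow (μl/h) × 24, because dose sets the pace. Infusing 10 mg/ml at 1 μl/h supplies 240 μg daily.

2. At that dose, multiply control density by roughly 0.15 for day one, allowing for wide scatter, and by less than 0.01 for day two. Do not compromise with the resting division rate. Even a forecast of 70% loss leaves dozens of times too many survivors.

3. Match the schedule to the question. Two days at 240 μg daily clears the cells before lost oligodendrocyte production matters. Sample within the first day to see the decline. For partial depletion, pilot lower doses with early collection, because a twentieth of the dose still approaches zero in about a week.

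4. Count cells positive for both NG2 and Olig2, since NG2 alone also marks pericytes and debris. Keep hemispheres separate, as the infused side is more depleted.

5. Count Olig2-positive, NG2-negative cells. An increase suggests that cells have lost the marker and survived.

6. Give BrdU during infusion. Increased labeling supports recruitment, although it cannot prove that every killed cell divided.

7. Examine drug-treated wild types, pericyte coverage and blood-brain barrier leakage to assess specificity.

8. Measure secondary injury. At the high dose, expect inflammation within a day and the loss of most hippocampal neurons within two. Slower ablation also costs neurons.

9. Confirm the time course in your own colony, because the evidence is limited and laboratories disagree. Do not extend these estimates to distant regions, systemic dosing, drug withdrawal or cells that stay quiescent.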